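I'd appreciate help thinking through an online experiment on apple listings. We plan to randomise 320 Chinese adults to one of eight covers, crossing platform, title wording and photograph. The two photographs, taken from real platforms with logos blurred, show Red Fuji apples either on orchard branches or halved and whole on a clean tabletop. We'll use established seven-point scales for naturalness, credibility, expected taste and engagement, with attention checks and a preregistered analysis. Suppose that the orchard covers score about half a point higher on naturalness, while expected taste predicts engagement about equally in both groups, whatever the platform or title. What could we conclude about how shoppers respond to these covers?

Let's start with what we randomised. We have about 160 people per photograph, balanced over platform and title. If ratings have a standard deviation of roughly 1.2, half a point carries a 95% interval of about 0.25 to 0.75, so we can resolve it.

Could the orchard picture simply be better liked? General liking can spill into any rating, but to supply half a point of naturalness it would probably have to lift taste and credibility noticeably too, which we can see in our own data. Fruit on a branch is also a direct cue to naturalness. Even if liking contributes, the photograph still caused the difference. It would matter if we claimed something about orchard settings in general, since these pictures also differ in lighting and cut fruit, but our question concerns these covers.

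So we can conclude that this orchard photograph makes the apples seem moderately more natural than this tabletop one, and that people expecting better taste report more engagement to a similar degree with either, with no detected dependence on platform or title. That second finding is an association, and we should give the interval for the slope difference. To say which cover engages people more, we compare their mean engagement directly.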